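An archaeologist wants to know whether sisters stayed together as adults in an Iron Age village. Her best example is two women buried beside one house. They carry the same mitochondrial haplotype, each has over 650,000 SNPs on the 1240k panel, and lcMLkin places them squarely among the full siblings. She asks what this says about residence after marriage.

**What would most people try first, and is it enough?**
They would interpret the women as sisters. However, overestimated k0, the unshared genome fraction, can put even well-covered mothers and daughters in that cluster.

**What should precede any residence claim?**
Run GLIMPSE and ancIBD, and plot windowed mismatch rates along chromosomes.

**What would establish sisterhood?**
Shared segments should cover roughly three quarters of the genome, with long stretches mismatching at 50%, 75% and 100% of the unrelated rate. Nearly complete sharing and a steady 75% indicate mother and daughter. Disagreement leaves it unresolved.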